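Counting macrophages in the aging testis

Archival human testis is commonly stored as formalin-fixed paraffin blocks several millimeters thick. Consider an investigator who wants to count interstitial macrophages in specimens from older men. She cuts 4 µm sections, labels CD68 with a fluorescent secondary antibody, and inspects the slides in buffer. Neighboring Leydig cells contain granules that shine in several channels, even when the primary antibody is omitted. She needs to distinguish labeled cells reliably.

The granules are characteristic of lipofuscin, which can be quenched with copper sulfate. The timing depends on the preparation. In millimeter-thick tissue destined for solvent clearing, copper applied after immunolabeling suppresses the wanted signal together with the background, so it is given beforehand. This investigator is imaging thin sections, in which treatment after staining normally costs only a modest amount of signal. The thickness of the original block has no bearing on the choice.

She can therefore use the slides she has already labeled. She rinses them, applies her standard slide quench of copper sulfate in ammonium acetate at pH 5, washes, and mounts them. She then counts nucleated, CD68-positive cells per unit of interstitial area.

Quenching does not perform equally well in every laboratory, so a brief check is worthwhile. Neighboring sections with and without copper, along with no-primary controls, should be photographed under the same conditions. If the Leydig granules fade and the macrophages retain most of their intensity after background subtraction, counting can proceed.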